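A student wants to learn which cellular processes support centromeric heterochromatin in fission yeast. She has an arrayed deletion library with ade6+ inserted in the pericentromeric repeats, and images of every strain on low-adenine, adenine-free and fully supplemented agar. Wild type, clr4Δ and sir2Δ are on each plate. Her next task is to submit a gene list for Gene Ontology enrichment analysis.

**1. Which genes should she submit?**

She should use adenine-free plates on which sir2Δ is clearly ahead of wild type. She assigns four growth classes (strong, intermediate, slightly above wild type and wild type) and submits everything in the first two. She demands no colour change and sets aside no share for pink strains.

**2. Why would a list of pale colonies weaken the analysis?**

Enrichment depends on what fraction of the list is relevant. Both readouts identify severe defects similarly, but known silencing genes are only about a quarter as frequent in the intermediate colour class as in the intermediate growth class. Pink strains therefore dilute real signals and might introduce processes that merely affect pigment.

**3. What should she check before interpreting the terms?**

The rule has a slim evidence base, so she should divide known silencing genes by total strains for each class and readout, extending the cutoff while known genes still appear. She should also verify deletions by PCR and test native repeat transcripts. An absent term proves little, because essential genes and some weak effects escape the screen.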